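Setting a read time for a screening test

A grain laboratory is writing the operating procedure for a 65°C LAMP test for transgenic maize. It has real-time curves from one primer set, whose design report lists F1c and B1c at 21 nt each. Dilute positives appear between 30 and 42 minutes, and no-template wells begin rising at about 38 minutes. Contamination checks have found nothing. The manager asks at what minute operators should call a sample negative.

No cutoff separates these overlapping curves. An early reading loses weak positives, and a late one accepts blanks. The gap must first be widened, and shortening the stems of both inner primers often achieves this.

Remove bases from the 5′ ends of F1c and B1c together, preserving all other primer sequence. Prepare pairs with stems of approximately 17, 15-16, 14 and 12 nt, aiming at stem-only nearest-neighbor Tm values of 57, 52, 47 and 40°C. Such stems can function at 65°C, probably because they close within a single molecule.

After checking the full primers for dimers, incubate replicate positives and blanks for 90 minutes. Judge each pair by its worst blank, and adopt the fastest among the cleanest. Every length needs testing, since the response is uneven. If none is clean, change the target site.

These ranges rest on limited evidence, and trimming has no established effect on detection limit. Therefore run about 20 negatives and a dilution series in maize extract. Only then set the read time, after the weakest required positive and comfortably before any background.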